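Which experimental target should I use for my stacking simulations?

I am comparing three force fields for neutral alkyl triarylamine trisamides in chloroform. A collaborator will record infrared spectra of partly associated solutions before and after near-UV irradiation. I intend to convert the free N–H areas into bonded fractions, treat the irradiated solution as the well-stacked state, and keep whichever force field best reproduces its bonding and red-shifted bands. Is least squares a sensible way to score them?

Only for the dark data. Irradiation oxidises these compounds, so fitting the irradiated values could reward a force field that overbinds. Apparent bonding climbs by some 20 percentage points, and the spectrum doesn't say how much of that is real. Nor can you repair the target by deducting the few percent of radicals seen by EPR, which is no measure of oxidation's part in the loss.

Ask for prompt FTIR and UV-Vis-NIR spectra of lit and unlit halves of one solution, equal in age and temperature. Extra N–H depletion with absorption near 1566 cm⁻¹ and 820 nm signals oxidation. Get α = 1 − A/A₀ by dividing each free N–H area by that of fully dissociated neutral molecules at matching concentration and path length. The irradiated result then says only that true bonding is ≤ α, and calling that sample well stacked takes separate structural evidence.

Drop the 3200 and 1566 cm⁻¹ bands, which come from photoproducts your models don't contain. Score the force fields against the dark α and the stack bands near 3290 and 1655 cm⁻¹.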